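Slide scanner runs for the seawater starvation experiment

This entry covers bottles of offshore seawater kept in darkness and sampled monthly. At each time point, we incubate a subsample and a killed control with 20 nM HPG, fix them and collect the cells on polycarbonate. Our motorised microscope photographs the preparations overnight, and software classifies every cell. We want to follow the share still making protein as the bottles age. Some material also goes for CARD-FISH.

Click bare filters with picolyl azide, embed only afterwards, and load the scanner with cells transferred to gelatine. Software cannot count signals lost in background, so fading cells would otherwise be logged as inactive.

1. Leave wedges unembedded, because agarose present during clicking makes background about twice as high.
2. React each in 300 µl of fresh copper mixture with 5–10 µM Alexa Fluor 488 picolyl azide for 30 minutes at room temperature, shielded from light. Conventional azide finds roughly half as many cells.
3. Remove free dye with three 20 ml ultrapure water washes, and dry for 10 minutes at 37 °C.
4. For CARD-FISH, apply 0.1% low-melting agarose now, then permeabilise and hybridise. Trial this combination for cell and signal loss, as it is not validated.
5. Dry wedges cell-side down on 3% gelatine-coated slides and lift off the membrane, which removes about two thirds of the background. Confirm recovery by counting.
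6. Disable automatic exposure so that months remain comparable. Start near two seconds, check saturation and score at least 800 DAPI cells per replicate, keeping killed-control positives below 2%.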